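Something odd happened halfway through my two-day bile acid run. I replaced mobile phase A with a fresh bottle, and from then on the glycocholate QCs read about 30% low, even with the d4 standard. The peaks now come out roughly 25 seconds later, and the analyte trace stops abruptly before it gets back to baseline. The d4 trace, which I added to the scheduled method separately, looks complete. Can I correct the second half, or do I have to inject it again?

You'll need to reinject. The later glycocholate peak is almost certainly running past its scheduled window, while the d4 has its own window and is captured fully. The missing area was never recorded, and small retention differences change the fraction lost, so a correction factor is unreliable. Reprocessing only helps if the raw data continue beyond the cutoff.

Remake mobile phase A, checking its pH and additive concentration, then equilibrate and confirm retention and accuracy with a QC. Give the analyte and d4 identical windows, with about a minute spare on each side, and check the other bile acids for clipping.

Reinject everything since the bottle change with calibrators, QCs and a few first-half samples to confirm agreement. The first half stands if its QCs passed.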